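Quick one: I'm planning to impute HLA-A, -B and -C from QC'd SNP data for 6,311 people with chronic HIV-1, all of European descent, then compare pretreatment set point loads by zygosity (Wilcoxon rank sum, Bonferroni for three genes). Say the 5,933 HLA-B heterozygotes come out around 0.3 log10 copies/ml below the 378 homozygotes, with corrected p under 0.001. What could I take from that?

Let's start with 5,933 against 378 and ask whether that imbalance could create a difference. The rank sum test allows for unequal groups, and the smaller one limits precision without pushing the estimate in either direction. If we take a rough standard deviation of 0.8 log10, the standard error of the difference is about 0.04, so 0.3 is around seven standard errors. Unequal spreads could disturb the p value somewhat, but hardly enough to explain that.

Next we ask whether imputation suits these people. It relies on SNP haplotypes tagging HLA alleles as they do in the reference panel, and Europeans are the population in which that is best established. HIV infection doesn't change those inherited haplotypes. Our 6% homozygosity is plausible for HLA-B, and occasional miscalls would mostly blur the groups together.

Then we consider which alleles each group carries. Homozygotes mostly have common ones, while rarer protective alleles such as B*57 occur mainly in heterozygotes. Roughly, a five to ten percentage point excess of protective carriers, each with a load 0.7 log10 lower, gives us 0.04 to 0.07. Other alleles could add to that, so composition may explain part of the gap, but probably not all of it. A regression with additive allele effects, ancestry components and cohort would show how much remains for zygosity itself.

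We could take the result as good evidence of an HLA-B heterozygote advantage in this population, with heterozygotes having about half the pretreatment viral load of homozygotes, although individuals will overlap widely. That fits the idea that two different HLA-B molecules present more viral peptides, or give a better chance of presenting especially useful ones, though this comparison alone doesn't separate those mechanisms.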